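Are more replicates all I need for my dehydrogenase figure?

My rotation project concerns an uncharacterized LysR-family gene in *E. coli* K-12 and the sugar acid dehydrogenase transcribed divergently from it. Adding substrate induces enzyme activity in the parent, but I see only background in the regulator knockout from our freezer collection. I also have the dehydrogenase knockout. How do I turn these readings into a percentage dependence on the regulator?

First find out what that freezer strain is missing. Collections follow the gene boundaries accepted when they were made, and a deletion can run into a neighbor. If yours removed the dehydrogenase's start or promoter, every replicate would suggest total dependence even if the true value were zero.

Look up the construction primers and find their homology arms in the parent sequence. Everything between the arms is gone. If the records are lost, sequence across both ends of the cassette. Check today's annotation on both strands for coding sequences, promoters, ribosome binding sites and regulator binding sites. Such overlaps do occur, but their frequency is unclear, so only the map settles your case.

If the target or its control region was hit, that strain cannot answer your question. Delete an internal portion of the regulator instead, leave the intergenic region intact, and verify the junctions.

With a verified strain, percentage dependence is 100 × (parent − regulator knockout) / (parent − dehydrogenase knockout), provided background enzymes contribute equally. Confirm that the regulator alone, supplied on a plasmid, restores induction.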